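If every sample gets the same label, don't its effects cancel?

Ask someone who studies secretion from blood vessel cells. Their labelling antibody pins secreted protein at the cell surface. Alone it changes little, but alongside an actin-disrupting drug it makes granules fuse with each other, probably by stalling membrane retrieval, and the drug looks responsible.

Or ask a bacteriologist who stains secreted polysaccharide with Congo red agar. Every strain gets equal dye, but fragile mutants grow poorly on it and seem to lack polysaccharide. Both labels are acting on living cells. Keep that in mind for this job.

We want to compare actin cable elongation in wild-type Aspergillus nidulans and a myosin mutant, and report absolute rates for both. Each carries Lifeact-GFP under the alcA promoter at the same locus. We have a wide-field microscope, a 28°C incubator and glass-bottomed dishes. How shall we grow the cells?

Both strains will be building cables with a label attached. Lifeact is our antibody, our dye, and because it stabilizes actin, even the wild type could read slow, perhaps hiding a real difference.

You would probably reach for glycerol, the usual moderate setting for alcA. But that already makes enough Lifeact to slow cables about sixfold. So grow overnight and image in minimal medium with 2% threonine, the inducer, plus 0.01% glucose, the repressor. Expression drops below the glycerol level, cables remain visible, and most of their speed returns. Before comparing strains, confirm that wild-type cables elongate at roughly 0.4–0.6 µm/s. If they crawl, add slightly more glucose.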